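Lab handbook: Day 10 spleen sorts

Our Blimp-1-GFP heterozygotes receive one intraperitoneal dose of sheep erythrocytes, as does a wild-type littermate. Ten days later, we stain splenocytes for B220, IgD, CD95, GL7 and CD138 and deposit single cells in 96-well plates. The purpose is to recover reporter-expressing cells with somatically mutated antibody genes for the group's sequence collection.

1. Select B220-positive, IgD-low, CD95-positive events, leaving GL7 open. This marker apparently fades as Blimp-1 increases, so the standard germinal center gate omits a mutated population.
2. Plot GL7 versus GFP. Use the littermate's germinal center cells to define background, then split the positive range into dim and bright. CD138 helps locate the split because it appears mainly on bright cells.
3. Collect GL7-positive dim, GL7-positive bright and GL7-low or negative bright cells. Each is mutated about as heavily as ordinary germinal center cells.
4. Reject GL7-negative dim cells, since most are germline and probably extrafollicular.
5. Reject conventional B220-intermediate, CD138-positive plasma cells, which are largely unmutated this early. Never exclude on CD138 alone, because late germinal center cells carry it too.
6. Index-sort directly for PCR. Recorded B220, CD95 and CD138 values help resolve the plasma cell border, and bright cells grow poorly on feeders.
7. Sequence some cells from every fraction, including rejected ones. Support for these gates is limited, and retained cells cannot reveal what you missed.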